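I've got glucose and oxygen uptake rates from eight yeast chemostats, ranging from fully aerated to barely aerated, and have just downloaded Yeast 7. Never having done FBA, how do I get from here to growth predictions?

Use COBRApy in Python, or the COBRA Toolbox if you prefer MATLAB. For each chemostat, you'll constrain glucose and oxygen uptake, maximise growth, and compare the result with the dilution rate, which equals growth rate at steady state.

Install with pip install cobra, load the SBML file with cobra.io.read_sbml_model, and run model.optimize() to check that it grows. Convert your rates to mmol per g dry weight per hour. Glucose exchange should be r_1714, oxygen r_1992 and growth r_2111, but confirm the names in your copy.

For all eight cultures, set model.reactions.r_1117.bounds = (0, 0). This blocks an unsupported mitochondrial aspartate transport reaction, which lets an internal loop inflate growth at high glucose-to-oxygen ratios.

Uptake is negative, so a glucose uptake of 5 becomes model.reactions.r_1714.bounds = (-5, -5). Do the same for oxygen, match the other nutrients to your medium, and optimise. The objective value is growth per hour. Loop over your cultures, putting each inside a "with model:" block so the changes reset. If one is infeasible, check the units, then widen the bounds by your measurement error.

Plot predictions against dilution rate, and compare ethanol and CO2 too if you have them. Expect the most trouble at low aeration, where you should allow sterol and unsaturated fatty acid uptake if you fed ergosterol and Tween 80. If growth is still too high there, run cobra.flux_analysis.pfba(model) and look for other loops carrying fluxes far above glucose uptake. If those cultures still fit badly, try Yeast 7's maintained successor, yeast-GEM, which includes a routine for anaerobic conditions.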